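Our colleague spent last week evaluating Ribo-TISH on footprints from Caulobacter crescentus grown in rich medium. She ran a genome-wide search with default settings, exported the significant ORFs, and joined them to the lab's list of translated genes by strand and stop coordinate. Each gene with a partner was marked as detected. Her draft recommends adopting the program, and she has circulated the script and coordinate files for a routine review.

The join cannot support the recommendation yet. On bacterial data, Ribo-TISH tends to report short ORFs nested within genes. A call spanning only the last 20 codons of a 400-codon gene has the same stop as the whole gene, so this script would mark it as a success.

She should rescore the coding regions with a length requirement in both directions:

`bedtools intersect -u -s -f 0.7 -r -a caulobacter_translated.bed -b ribotish.bed | wc -l`

This counts genes for which one call on the same strand shares at least 70% of both lengths. That count, divided by the size of her list, should be the main sensitivity. Her stop comparison can stay as an additional test of frame.

The draft should also show the values at `-f 0.01` and `-f 0.9`. Close agreement would suggest that the calls are nearly full length. A large gap would mean that many loci were merely touched, and she should browse those for fragments or calls on adjacent genes. The 70% cutoff is only a convention, which is another reason to show all three.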